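Pink colonies from irradiated soil may be Deinococcus, a bacterium that can outlast heavy doses. I note that even a few survivors could multiply once the soil is wetted, and be counted as the strain that the experimenter added.

Gene editing has its survivors too. Spoiling the beginning of a coding sequence can leave some protein, probably made from a downstream start. It can escape mass spectrometry while showing up in staining. In both cases, a supposed blank contains something that growth or sensitive detection brings out.

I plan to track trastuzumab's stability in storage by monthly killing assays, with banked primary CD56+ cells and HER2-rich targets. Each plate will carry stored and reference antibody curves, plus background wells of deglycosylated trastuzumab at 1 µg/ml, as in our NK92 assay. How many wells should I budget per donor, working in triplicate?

My count assumes that a treated reagent equals nothing at all. Deglycosylation stands where irradiation or editing did, and the sensitivity of primary cells supplies the magnification. My background would read high, so weak but active samples could look dead.

Despite its silence in NK92 and binding assays, this antibody reaches roughly 40% of parental lysis with primary cells at that dose, on a curve displaced about 200-fold. I'll budget for it as a third, weakened sample. Eight tenfold doses from 0.0001 to 1,000 ng/ml, for three antibodies, take 72 wells. Spontaneous and maximum release add six. The last three, making 81, will hold effectors and targets without antibody, and supply the baseline I subtract.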